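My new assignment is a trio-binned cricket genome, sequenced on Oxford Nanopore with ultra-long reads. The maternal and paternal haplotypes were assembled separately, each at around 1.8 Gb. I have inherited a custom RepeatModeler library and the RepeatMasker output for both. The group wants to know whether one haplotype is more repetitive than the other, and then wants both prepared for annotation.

Long reads can preserve satellite arrays that short reads collapse, yet an assembled array can still go unannotated. My library was built to find interspersed families, and RepeatMasker's internal tandem search favors short motifs. Nanopore data change neither fact. Comparing the existing totals could leave out most tandem sequence, which may be just where these haplotypes differ.

For each one, I need a duplicate with interspersed repeats hardmasked, followed by Tandem Repeats Finder using `2 7 7 80 10 50 500 -d -h -l 10`. I'll test a period ceiling of 2000 on one chromosome and apply it to both haplotypes if the gain is appreciable.

Then I'll pool tandem and RepeatMasker hits as zero-based BED and merge them so each base counts once. I'll compare covered length divided by haplotype length, itemizing the new tandem bases. The untouched assemblies get softmasked with those pooled intervals. I can't promise better gene models, since that benefit is untested, but I can check that expressed coding exons mostly escape the mask.

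For class percentages, I want HiTE's answer alongside ours. Similar interspersed sums can conceal quite different LINE shares, so I'll report the spread.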